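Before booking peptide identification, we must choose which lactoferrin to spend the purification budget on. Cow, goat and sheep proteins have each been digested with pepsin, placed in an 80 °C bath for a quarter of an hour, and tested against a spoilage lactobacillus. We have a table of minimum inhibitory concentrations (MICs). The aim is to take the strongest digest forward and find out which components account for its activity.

1. Treat the ranking as provisional. The hot bath can raise an MIC by something like twentyfold. Evidence is sparse, so do not assume that all three digests suffered equally.
2. Repeat each digestion and divide it in two. Heat one portion as before, and bring the other gradually to a steady pH 8.0 with 1 M NaOH, which disables pepsin. Equalise final pH and salt so that only heating differs.
3. Assay the whole freeze-dried portions with one endpoint, expressing doses as starting protein. Run each parent protein and a salt-matched enzyme blank for comparison, and check digestion by SDS-PAGE, because leftover lactoferrin also inhibits growth.
4. Calculate heated MIC divided by unheated MIC. Values of four or more across independent digests point to damage, while twofold is within noise.
5. Select and purify from the unheated material. Heated material could lead you to heat-stable lactoferricin while hiding larger fragments or cooperating peptides that mattered more.
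6. Test every fraction beside its whole digest, because separation itself can remove much of the activity you hope to explain.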